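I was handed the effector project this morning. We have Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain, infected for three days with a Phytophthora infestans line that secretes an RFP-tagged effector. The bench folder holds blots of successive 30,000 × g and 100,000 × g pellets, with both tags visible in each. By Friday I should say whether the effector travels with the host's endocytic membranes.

Coated vesicles are tiny, which tempts me toward the 100,000 × g pellet, but that could cost me most of the recoverable effector. Plant vesicles uncoat slowly, so clathrin probably also marks larger endosomes that sediment earlier. Those crude blots cannot tell me which proteins share a compartment.

I'll resuspend the 30,000 × g pellet without detergent and make it my main anti-GFP capture. Since the evidence for this preference is qualitative, I'll also capture the faster pellet from equal tissue, comparing total eluted effector and effector divided by captured clathrin.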